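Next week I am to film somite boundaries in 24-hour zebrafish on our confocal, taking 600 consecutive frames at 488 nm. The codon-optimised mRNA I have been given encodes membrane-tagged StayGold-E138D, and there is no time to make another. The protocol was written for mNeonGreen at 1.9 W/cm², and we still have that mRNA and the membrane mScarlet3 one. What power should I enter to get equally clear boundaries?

A movie made at the protocol's setting would look reassuringly steady but have only about half the usual signal. E138D is that much dimmer here, whereas mStayGold would have matched mNeonGreen. Doubling the power gives comparable images and still outlasts mNeonGreen, although the bleaching evidence is lightly replicated. I will co-inject each green mRNA with mScarlet3 and compare background-subtracted green-to-red ratios per embryo at identical settings. With the shortfall confirmed, I will enter 3.9 W/cm² and watch the embryos, since nobody has established that this is harmless.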